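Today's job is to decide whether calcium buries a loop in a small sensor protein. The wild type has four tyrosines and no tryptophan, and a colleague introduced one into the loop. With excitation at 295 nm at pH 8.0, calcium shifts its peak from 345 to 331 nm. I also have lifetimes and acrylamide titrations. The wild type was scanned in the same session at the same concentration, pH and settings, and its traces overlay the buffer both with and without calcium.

I need to know whose light this is before I interpret the shift. Near pH 8, tyrosines with lowered pKa values can form tyrosinate, which is excited at 295 nm and resembles a partly exposed tryptophan at 340-345 nm. That would show up as emission from the protein lacking tryptophan, and I would then want 7-azatryptophan in the loop, excited at 310 nm.

Here the wild type is that very protein. It gives nothing above buffer in either state under matched conditions, so I can assign the band to the introduced tryptophan and proceed normally.

I will subtract the blanks, correct for dilution and acrylamide absorption, and fit F₀/F = 1 + Ksv[Q] for each state. Dividing each Ksv by its own unquenched lifetime gives the quenching rate constant, which keeps me from mistaking a lifetime change for a change in access. The blue shift already indicates less polar surroundings. If the rate constant also drops with calcium, I will report that this loop position becomes more buried.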